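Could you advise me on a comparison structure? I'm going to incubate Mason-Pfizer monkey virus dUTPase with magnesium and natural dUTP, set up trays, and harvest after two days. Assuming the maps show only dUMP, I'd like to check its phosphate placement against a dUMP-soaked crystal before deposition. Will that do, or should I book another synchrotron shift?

Your soak will do. It misleads when the target is a partly reacted α,β-imido-dUTP co-crystal, whose extra peak at the α-phosphorus is filled by the product pose from fully aged analogue co-crystals. You are premixing with natural dUTP, which gives the same pose as soaking, so you need no aged reference. Align the two proteins, compare the phosphate with your omit map, and refine a single dUMP in each occupied site. Then validate and deposit without booking the additional shift.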